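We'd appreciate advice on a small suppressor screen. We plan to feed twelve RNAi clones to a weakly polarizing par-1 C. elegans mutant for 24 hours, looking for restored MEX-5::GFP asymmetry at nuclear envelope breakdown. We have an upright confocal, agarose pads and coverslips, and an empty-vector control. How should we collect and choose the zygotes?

A sensitized background is chosen because small influences move it, and those may include your handling. A stress delivered while a weakened process is running can alter its outcome, perhaps because backup is lacking, and needn't affect every treatment equally.

Your pads and coverslips compress embryos, and compression during polarity establishment can make weak par-1 zygotes variable. That is known for just one allele, with no established direction, but it could give you false hits or bury real ones.

Let the mothers carry the embryos through polarization. Set up the microscope and a 2% pad, dissect in M9, and mount immediately. Before switching on the laser, select zygotes that had reached maternal pronuclear migration when covered, but haven't passed envelope breakdown. Two pronuclei alone don't count. Discard anything younger or unclear, even if it would mature on the slide, and use this rule for every clone and the empty vector.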